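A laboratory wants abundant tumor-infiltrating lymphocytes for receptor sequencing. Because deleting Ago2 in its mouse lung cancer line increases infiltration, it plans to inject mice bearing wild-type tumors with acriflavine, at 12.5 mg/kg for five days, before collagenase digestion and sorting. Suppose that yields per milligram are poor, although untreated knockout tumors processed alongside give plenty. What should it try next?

Harsh digestion is an unlikely culprit, since the knockout tumors undergo the same processing.

The plan replaces a local genetic change with a circulating chemical, which also reaches the cells to be harvested. Direct harm to those cells can overwhelm any signal recruiting them. Here lymphocytes and their precursors are exposed, so raising the dose might cost still more of the harvest.

Although both interventions slow growth, acriflavine can halve tumor leukocytes where deletion triples them, and it can act without the T and B cells that deletion needs. Toxicity to dividing cells is a plausible but unproven explanation.

Since experience elsewhere is mixed, the laboratory should first compare drug with vehicle, counting CD45+ cells and lymphocyte subsets per milligram on day five. If they fall, it should examine blood, spleen and treated knockout tumors, where losses would indicate action beyond cancer-cell Ago2. It should then drop the drug and collect from untreated knockout tumors, accepting a replacement compound only if it raises infiltration and loses its growth benefit in Rag2-deficient mice.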